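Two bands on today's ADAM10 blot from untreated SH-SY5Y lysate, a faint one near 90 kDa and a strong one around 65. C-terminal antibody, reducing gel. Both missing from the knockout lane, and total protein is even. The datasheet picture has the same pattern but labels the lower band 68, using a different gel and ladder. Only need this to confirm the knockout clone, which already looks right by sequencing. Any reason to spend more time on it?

No, that's the expected pattern. The faint band near 90 kDa is pro-ADAM10, and the strong one is the mature enzyme after prodomain removal. A difference between 65 and 68 kDa is ordinary variation between gels and ladders, especially for a glycoprotein.

With both bands gone, even loading and matching sequencing, your knockout is confirmed. Save the uncropped blot with its total protein image, freeze some early-passage vials, and get on with using the clone.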